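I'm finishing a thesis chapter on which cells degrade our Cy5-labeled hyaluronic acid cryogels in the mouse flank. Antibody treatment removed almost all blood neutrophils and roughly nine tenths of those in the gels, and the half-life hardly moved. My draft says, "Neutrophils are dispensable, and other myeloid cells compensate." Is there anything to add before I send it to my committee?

Change that sentence to "Depletion did not appreciably alter degradation, leaving the role of neutrophils unresolved." Your remaining tenth could plausibly make enough oxidant, although direct evidence for that is thin.

To check, put cryogels into gp91phox-deficient mice and matched wild types, since losing the oxidative burst can virtually halt breakdown even where antibodies fail. Also sample cryogels as irradiated, stem-cell-transplanted mice recover. Protection in the knockouts, plus a plateau ending with neutrophil arrival, would support a key role for the cells you were dismissing, though macrophages could still contribute.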